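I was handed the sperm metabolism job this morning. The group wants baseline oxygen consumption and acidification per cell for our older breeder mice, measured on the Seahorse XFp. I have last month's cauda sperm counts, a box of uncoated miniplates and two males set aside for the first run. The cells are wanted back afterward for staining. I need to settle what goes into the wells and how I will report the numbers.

Since I need the cells back, I will leave them swimming. The probe encloses just 2 µl of each 200 µl, so a conventional million would leave only 10,000 contributing. I will load eight million. That crowding makes me think of hypoxia, but mixing should replenish oxygen between readings and keep rates steady. I will check for full rebounds and a flat baseline. Afterward I will mix, count each well, and divide its rates by (sperm per µl × 2 µl). Using the entire well's population would put me about 100-fold too low.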